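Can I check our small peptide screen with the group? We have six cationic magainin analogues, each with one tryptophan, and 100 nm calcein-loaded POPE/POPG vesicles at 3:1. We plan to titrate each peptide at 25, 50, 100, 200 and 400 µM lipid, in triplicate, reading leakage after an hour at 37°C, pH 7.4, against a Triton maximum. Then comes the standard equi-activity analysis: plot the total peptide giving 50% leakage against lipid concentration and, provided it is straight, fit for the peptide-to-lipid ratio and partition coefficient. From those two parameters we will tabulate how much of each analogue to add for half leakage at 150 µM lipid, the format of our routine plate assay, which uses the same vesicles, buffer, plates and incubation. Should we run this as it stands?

My first worry is the physical meaning of the fit. Cationic peptides neutralise POPG as they bind, so the partition coefficient need not be constant, and leakage at one hour need not reflect equilibrium. But I only need the parameters to regenerate the line at 150 µM, between measured points at 100 and 200 µM. Even a poorly determined intercept can give a good interpolation, and straightness is already a condition of the analysis.

Could the calibration fail to transfer? Peptide lost to plastic would distort the parameters, as might vesicle aggregation. However, the routine assay shares the plates, vesicles, buffer and incubation, so those effects are built into the measured dose. Tryptophan is no obstacle either, since it absorbs and emits well below calcein's wavelengths.

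Then there are the Triton wells, which contain detergent and about twice as much free calcein as a half-leaked sample. A typical 0.1% Triton is about 1.6 mM, which should release the dye even at 400 µM lipid. The extra free dye could compress the maximum through inner filtering, making half the signal somewhat less than half the release. That would matter for a mechanistic claim, but the routine wells at 150 µM will have the same optics, and all six analogues are compared at the same endpoint. If the effect bent the plot appreciably, the straightness condition would catch it.

None of this undermines the table we want. The fitted constants may be only apparent, but I am confident that a straight fit will predict half leakage as our plate assay measures it. I would run the screen as it stands.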